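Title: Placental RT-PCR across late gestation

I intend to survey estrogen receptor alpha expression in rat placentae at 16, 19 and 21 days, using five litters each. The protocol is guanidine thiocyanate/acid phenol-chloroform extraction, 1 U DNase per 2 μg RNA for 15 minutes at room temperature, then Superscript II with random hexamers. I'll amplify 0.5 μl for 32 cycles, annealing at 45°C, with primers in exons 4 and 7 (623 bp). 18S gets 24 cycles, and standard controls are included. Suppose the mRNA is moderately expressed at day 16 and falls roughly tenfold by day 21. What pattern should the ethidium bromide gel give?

Reverse transcription copies spliced mRNA, in which exons 4 through 7 are joined, so these primers give a 623 bp product from receptor cDNA. Each cycle roughly doubles that product until the reaction nears its plateau, and ethidium bromide fluorescence reflects the amount accumulated.

Could genomic DNA that survives the acid phenol and DNase produce the same band? In the gene, the primer sites are separated by three introns totalling many kilobases, far too long to amplify under these conditions, and any such product would be the wrong size. Reagents would have to contain receptor cDNA or an earlier amplicon to mimic the band, and the no-template control would reveal that. Stray genomic DNA also contributes negligibly to 18S beside the enormous amount of ribosomal RNA. DNA contamination therefore does not change the prediction.

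The gel should show a clear 623 bp band at day 16 and a distinctly weaker one at day 21, where it may be faint or close to the detection limit. Day 19 should be intermediate if the decline is steady, although the two endpoints alone do not fix its level. The five litters at each age should vary somewhat while following the same overall trend. The 18S bands should be strong and about equal across all lanes, and the receptor band should be absent from the no-reverse-transcriptase and no-template lanes.

A tenfold fall in template amounts to a delay of roughly three to four cycles. For a moderately expressed transcript, that should be visible at 32 cycles, although the brightness ratio may be less than tenfold if the day 16 reactions are beginning to level off. The expected result is a receptor band that fades toward term against steady 18S, giving a semiquantitative picture of declining estrogen receptor alpha mRNA.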